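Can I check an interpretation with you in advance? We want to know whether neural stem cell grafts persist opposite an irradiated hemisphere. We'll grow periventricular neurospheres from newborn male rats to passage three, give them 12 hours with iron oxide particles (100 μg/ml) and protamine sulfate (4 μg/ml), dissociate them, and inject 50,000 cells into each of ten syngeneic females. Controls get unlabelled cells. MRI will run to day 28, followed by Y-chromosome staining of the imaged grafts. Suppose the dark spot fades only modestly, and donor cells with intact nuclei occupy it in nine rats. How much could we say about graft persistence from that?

Let's separate what the two readouts tell us. A dark spot shows retained iron, which can outlast a graft inside host macrophages. If that explained our result, we would find iron with few or no male nuclei. Instead we have intact Y-positive nuclei at the spot in female hosts, and cells that died soon after injection would not keep those for four weeks.

Could the iron have harmed the cells or slowed their division? This sort of ferumoxide-style protamine labelling is generally well tolerated, and toxicity would work against finding survivors. Slower division could help preserve the dark signal, but it cannot create donor nuclei. We can stain the unlabelled grafts too, to see whether labelling changed graft size appreciably.

We can therefore say that donor cells persisted at the graft site, opposite the irradiated hemisphere, to day 28 in nine of ten rats, and that MRI marked their location. We cannot turn modest fading into a percentage surviving, because darkness is not proportional to live cell number and some iron may be in host cells. Graft size would need stereological counts of Y-positive nuclei, and whether they remain stem cells would need lineage markers.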